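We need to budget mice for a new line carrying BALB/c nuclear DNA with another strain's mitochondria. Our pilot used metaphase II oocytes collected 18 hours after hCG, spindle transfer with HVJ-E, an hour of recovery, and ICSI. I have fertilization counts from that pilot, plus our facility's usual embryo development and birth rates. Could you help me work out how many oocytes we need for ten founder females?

Settle the fertilization rate before ordering animals, because your pilot may understate what is achievable. Transfer can trigger activation despite the use of HVJ-E, leaving some eggs past metaphase by the time you inject. That could cost roughly a fifth of your normal zygotes.

Try delivering sperm before enucleation. Move each injected recipient directly into about 2.5 µM cytochalasin B for 5–10 minutes, exchange the spindle, fuse without delay, and rinse thoroughly. Keep batches small so that there are no pauses.

Findings differ between laboratories, so verify the gain first. Allocate about 80 equally aged oocytes to each order across shared sessions, alongside ICSI-only controls. For the better order, calculate F as zygotes with two pronuclei and a second polar body divided by reconstructed oocytes.

Assuming half the pups are female, you need about 10 ÷ (F × D × B × 0.5) reconstructions, where D is transferable embryos per zygote and B is pups per transferred embryo. Each reconstruction uses one oocyte from each strain. Add a margin for handling losses and for D and B falling below facility averages.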